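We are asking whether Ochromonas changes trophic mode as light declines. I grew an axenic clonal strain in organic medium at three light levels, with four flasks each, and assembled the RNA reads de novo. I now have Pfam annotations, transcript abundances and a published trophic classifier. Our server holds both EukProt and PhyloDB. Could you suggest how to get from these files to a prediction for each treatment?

You can classify these profiles directly. The choice between those databases matters when a species' transcripts must be picked out of a mixed community by similarity to references. Genes missing from the reference then look unexpressed, which can change the call. Your strain is axenic and clonal, so the assembly already belongs to one organism, and there is no binning step to repeat.

Sum transcripts per million by Pfam for each flask, following the preprocessing used for the model. Check that each profile meets its completeness rule, for example more than 800 expressed Pfams. Keep the selected features, enter zeros for those not detected, and apply the scaler fitted to the training data. Run the classifier and show all four calls at each light level.

To interpret them, compare photosynthesis and carbon fixation expression with digestion and fatty acid degradation across treatments. Catabolism also occurs in phototrophs, so present any change as a predicted shift, and measure uptake or ingestion if you want to confirm it.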